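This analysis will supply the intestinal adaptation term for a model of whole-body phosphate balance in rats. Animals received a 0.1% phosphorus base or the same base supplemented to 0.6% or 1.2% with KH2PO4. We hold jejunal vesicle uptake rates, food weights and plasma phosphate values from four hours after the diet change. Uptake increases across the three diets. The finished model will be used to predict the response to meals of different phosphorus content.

The conventional analysis regresses uptake on dietary phosphorus, but here acid and potassium increase in step with it. No regression can separate them, and a chloride salt control would leave the acid unaccounted for. The model could therefore inherit a slope with the wrong sign.

We will label the existing slope a KH2PO4 diet effect and estimate the adaptation term from new diets. Starting additions per kilogram will be 18.9 g K2HPO4 with 8.1 g NaH2PO4 for 0.6%, and 41.3 g with 17.7 g for 1.2%. These diets and the base will be adjusted to pH 7.2, measured in identical water slurries. We will balance cations, standardize feeding and sampling times, and check urine pH and blood bicarbonate. The predictor will be phosphorus actually eaten.

Evidence that pH matching removes the rise is limited and varies between laboratories, so we will test the original 1.2% diet concurrently. A positive phosphate term will be accepted only if the blend also raises uptake. Paracellular absorption will require separate data.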